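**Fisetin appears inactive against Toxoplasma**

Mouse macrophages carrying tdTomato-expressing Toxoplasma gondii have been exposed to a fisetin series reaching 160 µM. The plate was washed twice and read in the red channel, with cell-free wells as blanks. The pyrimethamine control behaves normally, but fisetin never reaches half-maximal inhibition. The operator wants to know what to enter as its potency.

The usual response is to subtract the blanks and report an IC50 above the top dose, but that assumes all the remaining light comes from parasites. Fisetin and other flavonol aglycones, though mainly green emitters, can add red signal in macrophages at tens of micromolar. Washing may leave it behind, and cell-free blanks miss compound held by cells. Real inhibition can therefore disappear from the curve.

**Remedy:** Repeat the series on chamber slides, fix, stain with Giemsa, and count parasites in 200–500 macrophages per culture. Calculate an index as percent infected × mean parasites per infected cell. Obtain the IC50 by nonlinear regression of 100 × (1 − treated index/vehicle index) against concentration. Measure host viability over the same exposure, since damaged cells may support fewer parasites.

**Salvaging the plate:** This interference is known from limited work with Leishmania, so establish your own cutoff. Read uninfected macrophages treated and washed at every dose. Reject fluorescence wherever their background exceeds vehicle variation or infected wells brighten with dose. A normal pyrimethamine curve cannot clear fisetin.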